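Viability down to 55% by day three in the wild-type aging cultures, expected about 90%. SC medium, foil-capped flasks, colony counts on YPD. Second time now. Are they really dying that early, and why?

They may well be. Unbuffered SC with 2% glucose falls to around pH 3, where accumulated acetic acid kills stationary cells, and 55% is believable in a short-lived background such as BY4741. Check that your 90% comes from the same strain, recipe and definition of day zero, since many protocols only start counting after three days of growth.

Acid is my first bet, and poor aeration makes it worse. Keep the culture to a fifth of the flask volume or less, with loose foil and shaking at 200 to 250 rpm. Next I'd suspect an auxotrophic supplement running out, because cells starved of leucine or uracil arrest badly and die quickly. A fourfold excess of each required supplement is the usual fix.

The other possibility is that the counts understate survival. Clumps give single colonies, and stressed cells can be slow to recover. Vortex hard or sonicate briefly, aim for 100 to 300 colonies per plate, and count after three days. If your denominator comes from OD, use a hemocytometer instead.

Today, measure the pH and stain a sample with propidium iodide or methylene blue. If nearly half the cells stain, the death is real. If few do, look for clumps and recheck the plating, bearing in mind that aging cells can lose the ability to form colonies before they take up dye.

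Then run four conditions in triplicate from fresh colonies: your current setup, SC buffered to pH 6 with 100 mM MES, SC with the extra supplements, and your current medium at half the volume. Plate on days 1, 2, 3, 5 and 7, weighing the flasks to correct for evaporation. Whichever change restores survival points to the cause.

If none does, go back to the freezer stock and confirm growth on glycerol, because petites survive stationary phase poorly. Buffering or moving cells into water will extend lifespan, but can also hide mutant differences, so keep an unbuffered set for comparison.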